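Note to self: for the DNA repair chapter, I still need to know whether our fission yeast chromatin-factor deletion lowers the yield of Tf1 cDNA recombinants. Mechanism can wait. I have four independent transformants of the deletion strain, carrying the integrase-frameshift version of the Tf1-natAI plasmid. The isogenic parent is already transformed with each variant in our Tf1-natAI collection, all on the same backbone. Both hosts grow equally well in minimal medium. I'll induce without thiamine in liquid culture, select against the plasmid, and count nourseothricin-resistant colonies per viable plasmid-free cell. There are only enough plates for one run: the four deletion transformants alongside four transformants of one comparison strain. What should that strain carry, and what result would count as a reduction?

Your deletion transformants carry the integrase frameshift, so their resistant colonies should arise essentially through cDNA recombination. The question is whether removing the chromatin factor lowers that yield, which calls for a comparison differing only in the host gene.

The parent with intact Tf1 would add integrase-driven insertions and could make the deletion look defective even if recombination were untouched. A variant unable to make reverse transcriptase would measure background, but would give you no normal yield to compare against. The parent with the same integrase frameshift supplies that reference.

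Could background undermine this pairing? The artificial intron keeps the marker inactive until the transcript has been spliced and copied, and selecting against the plasmid removes resistance carried there. Spontaneous nourseothricin resistance should be rare. Equal growth makes a general fitness effect unlikely, while counting per viable plasmid-free cell largely handles differences in plasmid loss and plating.

The deletion might reduce transcription, splicing or cDNA production rather than recombination itself. Those would be explanations for a lower yield, though, and you have set mechanism aside. They limit the wording in the chapter without earning any of these plates. An early event could inflate one culture, which is a reason to keep all four independent transformants separate and treat each as one replicate.

Use four transformants of the isogenic parent carrying the same integrase-frameshift Tf1-natAI plasmid, induced and plated alongside the deletion. Compare their log frequencies, and call it a reduction if the deletion-to-parent ratio has a 95 percent confidence interval wholly below one. As the one precaution, plate enough cells to expect around a hundred resistant colonies per parental culture, so that a drop remains countable. An interval spanning one would leave a reduction unproven, with its lower end showing how large a drop you might have missed. I am very confident in this comparison and expect it to reveal a severalfold effect, though a subtle one could escape.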